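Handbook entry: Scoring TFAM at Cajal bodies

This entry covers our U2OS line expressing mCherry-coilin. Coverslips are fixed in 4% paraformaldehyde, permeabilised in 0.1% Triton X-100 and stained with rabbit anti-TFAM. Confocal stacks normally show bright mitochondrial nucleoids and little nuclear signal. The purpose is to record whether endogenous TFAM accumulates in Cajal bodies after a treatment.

All the convincing staining here lies outside Cajal bodies, so a blank body could be a false negative. Anti-mCherry cannot settle this, because it tests entry without testing TFAM's epitopes.

1. Fuse GFP to TFAM lacking its mitochondrial leader, preserving the epitopes. The leader would divert it from the nucleus.
2. From the first run, express it with and without mCherry-coilin. Green bodies provide the essential known positive.
3. Apply the same anti-TFAM protocol throughout, detecting in far-red to avoid both tags.
4. Confirm that diffuse fusion stains, which establishes recognition. Include faint cells and expose endogenous samples separately, since overexpression can dwarf them.
5. Select bodies by GFP, because staining may miss them. Subtract background and divide body intensity by adjacent nucleoplasm in green and far-red.
6. Record negatives as "no detectable enrichment" only when both control channels are enriched at Cajal bodies. Green alone means a blind assay, and no green means an unvalidated one.

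The fusion demonstrates detectability only. This failure is sparsely documented, so check each antibody this way.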